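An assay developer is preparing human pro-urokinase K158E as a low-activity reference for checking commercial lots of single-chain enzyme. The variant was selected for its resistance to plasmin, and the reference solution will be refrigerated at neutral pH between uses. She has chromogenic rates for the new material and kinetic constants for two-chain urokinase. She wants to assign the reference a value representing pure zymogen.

Fully active enzyme at concentration E and substrate concentration S gives V = kcat × E × S/(KM + S). With cleaved fraction x and relative intrinsic activity a, the blank-corrected rate v satisfies

v/V = x + a(1 − x).

Since a is tiny, even x near 0.01 dominates. Urokinase apparently cleaves after Glu158, so refrigeration lets x grow despite plasmin resistance. Therefore, store with 10 mM benzamidine. Because this also suppresses v, remove it by size exclusion before each use, then measure immediately. Long-term protection is unproven, so confirm that v/V stays at its fresh value.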